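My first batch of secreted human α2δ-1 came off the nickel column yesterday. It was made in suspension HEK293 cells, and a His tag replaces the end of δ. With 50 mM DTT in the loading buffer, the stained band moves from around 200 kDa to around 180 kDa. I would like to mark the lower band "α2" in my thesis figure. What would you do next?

This kind of construct runs about 20 kDa lower on reduction even when δ remains part of the chain. Your lower band is therefore probably mostly uncleaved α2δ-1, and the shift cannot justify calling it α2.

Probe both lanes for your C-terminal His tag. Strong signal at 180 kDa indicates uncleaved protein, while released δ should appear near 25 kDa. Next, compare reduced and unreduced aliquots by MALDI-TOF. Cleavage predicts a loss of about 11 kDa plus glycans, whereas matching masses support one chain. Should blot and spectra conflict, repeat the reduction with denaturant.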